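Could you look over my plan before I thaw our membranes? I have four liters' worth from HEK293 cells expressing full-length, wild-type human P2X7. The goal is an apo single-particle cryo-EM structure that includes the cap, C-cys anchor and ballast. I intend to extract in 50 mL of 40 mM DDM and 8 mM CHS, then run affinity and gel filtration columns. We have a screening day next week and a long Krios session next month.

A cryo-EM map is an average of many particles, so a domain appears only if it is held consistently among them. In human P2X7, cytoplasmic density depends on how much cholesteryl hemisuccinate (CHS) is supplied at extraction. Your 8 mM is enough for rat or mouse, but with the human protein it risks losing the density before the first transmembrane helix and after the second. The remainder would look almost unchanged, and you might get no warning until reconstruction.

The change that matters is raising CHS to about 17 mM.

Begin by weighing 1.02 g DDM and 517 mg CHS Tris salt and sonicating them into a fully dissolved stock. Ordinary 5:1 and 10:1 premixes contain too little sterol to substitute for it.

Next, homogenize your membranes in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol. Add the stock and bring the volume to 50 mL, giving 40 mM DDM and 17 mM CHS. Conventional handling is fine from here: stir for 90 minutes at 4 °C and clarify at 186,000 × g for one hour at the same temperature.

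Run the affinity column in Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS. For gel filtration, use 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM, and save some of the peak for a gel.

On your screening day, collect enough for 3D classification. Among classes with matching ectodomains and membrane helices, count the fraction of particles that also have cytoplasmic density. A low fraction from intact protein should send you back to the CHS concentration before you blame flexibility. Do this ahead of the Krios session, because 17 mM is a working value with only qualitative support.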